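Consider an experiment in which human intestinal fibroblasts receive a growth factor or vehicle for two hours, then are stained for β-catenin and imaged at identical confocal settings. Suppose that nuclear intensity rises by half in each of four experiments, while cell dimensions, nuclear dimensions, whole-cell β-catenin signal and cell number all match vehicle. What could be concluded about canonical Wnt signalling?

Unequal exposure is the obvious worry, but the settings are identical. More subtly, a local signal is standing in for a process, and such signals can favour whichever group simply contains more material.

That distortion requires a difference in abundance. TGFβ can create one in fibroblasts, lifting cytoplasmic, nuclear and "active" β-catenin without canonical transcription. The nuclear:cytoplasmic ratio exposes this by staying flat or dipping, whereas APC knockdown raises it. Because labs obtain mixed results, it should be checked whenever total protein rises.

In this case, the total is unchanged and so are the compartments' sizes. Whatever the nucleus gains, the rest of the cell must have lost, so the ratio has necessarily risen. Nuclear intensity can be read in the ordinary way. Compare it with vehicle, paired by experiment, and report nuclear enrichment that supports canonical activation.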